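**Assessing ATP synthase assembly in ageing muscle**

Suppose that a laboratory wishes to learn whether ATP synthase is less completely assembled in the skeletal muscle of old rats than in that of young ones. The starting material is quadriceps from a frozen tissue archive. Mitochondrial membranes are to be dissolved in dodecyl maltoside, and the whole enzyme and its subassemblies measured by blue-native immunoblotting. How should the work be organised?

Begin by establishing whether the separation itself contributes subassemblies. Blue-native gels show free F1 in some dodecyl maltoside extracts of frozen mammalian material, HeLa S3 cells among them. For rat muscle this is a risk to check, because any F1 released by the method would be scored as enzyme that had never assembled. Young controls cannot settle the matter, as they pass through the same procedure.

1. Divide an extract showing free F1 between blue-native and high-resolution clear-native PAGE.
2. Follow the clear-native method in full. Leave out Coomassie, use a cathode buffer containing both anionic and neutral detergents, and supplement the sample with one-tenth volume each of 50% glycerol and 0.1% Ponceau S.
3. Load identical amounts, 5–10 µg of protein, on 3–12% gradient gels with 3% stacking gels.
4. Probe both blots for the F1 subunit ATP5A and compare F1 relative to holoenzyme.

Matching proportions direct attention to the muscle, or to its freezing and extraction. A lower proportion on the clear-native blot points to a blue-native artefact. In that event, try clear-native PAGE first for the age comparison.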